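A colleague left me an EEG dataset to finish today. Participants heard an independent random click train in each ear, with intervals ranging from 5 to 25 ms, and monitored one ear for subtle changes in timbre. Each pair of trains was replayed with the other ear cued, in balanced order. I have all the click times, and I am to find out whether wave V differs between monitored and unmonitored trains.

Is there anything to cut out first? With competing stories, I would zero the EEG during either talker's long pauses, because the resulting cortical responses depend on attention and deconvolve into a baseline shift beneath wave V. These trains never go more than 25 ms without a click, so that cause is missing. The identical trains also appear in both conditions. I will deconvolve the intact EEG against each ear's click times, pool by instruction, take my routine look at the baselines, and compare the wave V peaks.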